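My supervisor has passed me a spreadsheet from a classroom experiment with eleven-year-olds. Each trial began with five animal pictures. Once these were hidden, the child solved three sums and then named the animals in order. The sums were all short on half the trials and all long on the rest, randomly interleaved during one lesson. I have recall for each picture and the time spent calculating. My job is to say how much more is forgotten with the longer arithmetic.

Most people would start by subtracting each child's accuracy on long trials from their accuracy on short trials. I think that is right here.

I would hesitate if the children were recalling the answers themselves. A multi-step sum leaves its own answer harder to remember, and that cost can get tangled with the delay caused by later sums. These children recalled animals, all seen before any arithmetic began. No remembered item was produced by a sum, and random interleaving gives me no reason to expect different learning of the pictures between conditions.

So I will calculate the two proportions for each child, take the difference, and report the mean with a paired 95% confidence interval. That is the mean difference plus or minus the critical t value times its standard error. I will also confirm from the timings that long trials really took longer, and plot recall by picture position.

My write-up will call this the memory cost of additional arithmetic, since the design increases waiting time and interference together.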